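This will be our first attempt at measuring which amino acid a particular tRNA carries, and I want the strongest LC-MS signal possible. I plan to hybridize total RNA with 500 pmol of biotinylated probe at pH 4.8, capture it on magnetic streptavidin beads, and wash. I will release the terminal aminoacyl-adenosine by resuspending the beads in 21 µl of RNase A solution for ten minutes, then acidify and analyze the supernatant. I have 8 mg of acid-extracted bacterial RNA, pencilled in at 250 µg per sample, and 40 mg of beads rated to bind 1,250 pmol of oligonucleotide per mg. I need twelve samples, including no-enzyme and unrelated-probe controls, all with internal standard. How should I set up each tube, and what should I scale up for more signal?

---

Each charged target tRNA yields at most one aminoacyl-adenosine, so the first question is what limits capture. Assuming tRNA is 10 to 20% of bacterial RNA, 250 µg contains about 1,000 to 2,000 pmol. A typical species at 2% contributes 20 to 40 pmol, far below the 500 pmol of probe. RNA is probably limiting, and 650 µg per tube would supply roughly 50 to 100 pmol while using 7.8 mg overall.

Dividing all the beads likewise would give 3.3 mg per tube, although the probe nominally needs only 0.4 mg. That choice assumes surplus beads cost nothing. Yet release occurs in just 21 µl, and several milligrams of wet beads could hold a substantial fraction of that volume, diluting the enzyme with residual wash, hindering resuspension and trapping product. Extra surface could also retain unrelated charged tRNAs. An internal standard can correct for some losses but cannot restore signal.

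The opposing possibility is that the rating overstates capacity for bulky hybrids, letting free probe take the available sites. This justifies a modest margin, but hardly an eightfold excess. Probe saturation is less credible, since even a target three times more abundant than estimated would remain below 500 pmol.

Release chemistry should work provided the probe leaves the CCA end unpaired, because RNase A cuts after the last cytidine. The aminoacyl ester is known to hydrolyse faster near neutrality, so the enzyme solution should be as acidic as the capture.

Each of the twelve tubes should therefore receive 650 µg of RNA, 500 pmol of probe and about 0.6 mg of beads. After washing, remove the liquid thoroughly, digest for ten minutes in 21 µl of ammonium acetate near pH 5 containing internal standard, and acidify, treating controls identically apart from enzyme or probe. A gain approaching 2.6-fold is likely, though not assured. Scale up the RNA, and leave most of the beads in the bottle.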